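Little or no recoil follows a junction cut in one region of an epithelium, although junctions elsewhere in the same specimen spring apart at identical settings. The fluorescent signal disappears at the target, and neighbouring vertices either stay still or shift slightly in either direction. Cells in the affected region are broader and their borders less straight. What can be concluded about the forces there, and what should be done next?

The junctions there may well carry less tension, which would fit their wavy borders, but you cannot conclude that yet. Lost fluorescence can mean bleaching without severing, and broader cells may be flatter, putting their junctions in a different focal plane. Even after a true cut, strong substrate attachment or high friction can suppress recoil. Small movements in either direction are probably noise and are not evidence of compression.

First verify the cut. Refocus on the junction, centre it and film for a few minutes, ideally with an actin or myosin marker. Signal returning along an intact border suggests bleaching, whereas a persistent break followed by actomyosin recruitment indicates damage. If in doubt, increase power stepwise, staying below bubble formation, with a responsive region as your positive control.

If the cells are thin and overlapping, also label nuclei in a second colour. They can lie beneath junctions, and hitting one may cause outward movement that mimics tension, though this link is uncertain. Take a stack before and after firing, aim away from nuclei and score any hits separately.

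Next make line cuts across three to five cells in two perpendicular directions, at separate sites. Image at two or more frames per second, with about ten specimens per orientation and uncut junctions to establish background movement. Clear opening with nuclei spared indicates that the tissue bears tension, perhaps through the apical cortex, which you can test by ablating a cell's apical surface. Consistent immediate inward movement, before wound contraction begins, supports compression.

If verified larger cuts also stay still, compare myosin levels and try raising contractility with calyculin A. Straightened borders and restored recoil would favour low tension over mechanical anchoring.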